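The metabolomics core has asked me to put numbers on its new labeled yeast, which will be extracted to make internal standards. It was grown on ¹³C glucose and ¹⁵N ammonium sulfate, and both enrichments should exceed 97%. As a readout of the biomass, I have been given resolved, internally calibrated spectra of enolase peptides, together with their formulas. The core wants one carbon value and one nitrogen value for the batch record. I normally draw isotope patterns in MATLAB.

My first concern is whether my predictions will be as accurate as their data. If I just retype the abundances in isotopicdist, peptides this heavily labeled could be misplaced by 5 ppm or more, and whole proteins by roughly three times that. It would look like instrument drift although it came from my own code. Those sizes rest on little evidence, so I can't simply correct for them.

I'll use js-emass to get centroids directly. For one peptide, I'll work out the all-heavy mass by hand, adding 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen to the unlabeled monoisotopic mass. The program's answer at 100% has to agree to much better than 1 ppm.

Widening the matching window would be no escape, because carbon and nitrogen could then compensate for each other. I'll hold it at 1 ppm, normalize both maxima to 100, and treat predicted peaks with no partner as observed zeros. Then I'll minimize the intensity RMSE over both enrichments, finishing in steps of 0.1 percentage point. I want a tight interior minimum under about 10 from the big, intense peptides before I record anything.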